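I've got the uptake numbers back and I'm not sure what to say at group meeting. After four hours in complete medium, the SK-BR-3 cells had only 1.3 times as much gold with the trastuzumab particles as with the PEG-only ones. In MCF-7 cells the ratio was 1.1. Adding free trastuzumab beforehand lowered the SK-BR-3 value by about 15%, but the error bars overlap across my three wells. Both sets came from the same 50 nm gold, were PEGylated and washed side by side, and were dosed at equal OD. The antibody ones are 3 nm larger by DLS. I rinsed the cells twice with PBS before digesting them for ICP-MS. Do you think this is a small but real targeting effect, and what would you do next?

I wouldn't call it targeting yet. A ratio of 1.3 with inconclusive competition could be ordinary variation, and SK-BR-3 has enough HER2 that I'd expect a clearer difference. At group meeting, say that specific uptake hasn't been demonstrated and you're checking these possibilities:

1. The particles carry little active antibody. This is my best bet, especially if you adsorbed it without a linker before a long incubation in excess thiol-PEG, which can displace nearly all of it. Some preparations keep their antibody, so check yours. The extra 3 nm doesn't prove attachment. Spot HER2 ectodomain, anti-human IgG and BSA on nitrocellulose, block, and add each particle type. No red on anti-IgG suggests missing or buried antibody, while red there alone suggests inactive antibody. For either, couple through carboxyl-PEG-thiol with EDC/sulfo-NHS, using a linker longer than the backfill, such as 5 kDa over 2 kDa.

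2. Serum masks binding. Repeat the blot after incubating the particles in complete medium. If binding disappears, try denser backfill.

3. Background hides the signal. Two rinses can leave gold on cells and plastic. Include cell-free wells, wash four times, and detach and pellet the cells before digestion.

Once the blot works, compare binding for an hour at 4 °C, with and without 100 µg/mL free trastuzumab added beforehand and kept present. Then repeat uptake in three independent experiments, normalized to cell number. If it stays flat, confirm surface HER2 by flow cytometry.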